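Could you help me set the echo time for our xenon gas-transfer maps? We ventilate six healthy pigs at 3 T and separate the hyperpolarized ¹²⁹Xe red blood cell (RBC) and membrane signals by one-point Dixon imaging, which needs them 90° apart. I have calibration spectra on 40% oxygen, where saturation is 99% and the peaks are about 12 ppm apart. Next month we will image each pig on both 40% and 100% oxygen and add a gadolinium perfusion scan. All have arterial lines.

You will need a separate echo time for each oxygen level. One setting would do if the RBC frequency leveled off with saturation, but in pigs it appears to keep moving with arterial oxygen pressure (PaO₂). It falls as oxygenation rises, opposite to human blood, while the membrane peak stays near 197 ppm.

1. Plan with RBC shift ≈ 208.8 − 0.01 × (PaO₂ − 180), in ppm, for roughly 180 to 390 mmHg. Expect your separation to narrow to about 10 ppm on pure oxygen.
2. Convert that to timing. At 3 T, the separation Δf drops from about 420 to 350 Hz, so the ideal 90° time, 1/(4Δf), grows from about 0.6 to 0.7 ms. Apply your usual correction for pulse duration. The old timing would give only about 75° and mix the two maps.
3. Randomize the oxygen order, hold lung inflation constant, and wait about 20 minutes at each level. Measure PaO₂ just before scanning, and give gadolinium after all xenon scans.
4. Acquire a calibration spectrum at each level. Fit it in the time domain with Lorentzian gas and RBC lines and a Voigt membrane line. Start from your own averaged spectrum, because human bounds can exclude the pig peak. Set the echo time from the fitted separation.
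5. Record the gas-referenced shifts too. The membrane should move only about 0.1 ppm, and equal movement of both peaks suggests a reference effect.
6. Regress RBC shift on PaO₂ to plan later sessions, adding an intermediate level to check curvature.

When you read the maps, compare matching lobes and allow for oxygen alone raising the RBC-to-membrane ratio by roughly a fifth. These estimates rest on thin evidence and apply only to healthy pigs, so let your own spectra decide the final timing.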